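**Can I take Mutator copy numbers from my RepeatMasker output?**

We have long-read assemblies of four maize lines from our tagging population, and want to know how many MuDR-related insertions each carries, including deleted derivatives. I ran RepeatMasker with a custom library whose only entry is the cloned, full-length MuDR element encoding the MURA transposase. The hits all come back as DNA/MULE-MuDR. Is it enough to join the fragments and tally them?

Yes, that is enough for your question.

RepeatMasker gives each hit whatever classification its library entry carries. This causes trouble when an entry has been assigned to a superfamily without transposase evidence, as with some vertebrate sequences called Mutator. Every copy is then credited to a group it may not belong to, and you would need to examine the family's catalytic domain before counting.

Your only entry, however, is MuDR. It is the autonomous element of the original Mutator system, and MURA is a reference against which other candidates are judged. Its membership is settled, so realigning it would tell you nothing new.

Apply the same score and length filters to all four assemblies, join fragments belonging to one insertion, and count the loci. Take care that the two ends of an internally deleted element are counted once. Describe the totals as MuDR-related insertions, as you have here, because other Mu elements share similar termini and a single query will miss distant Mutator-like families. Give the library accession and your filters in the methods.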